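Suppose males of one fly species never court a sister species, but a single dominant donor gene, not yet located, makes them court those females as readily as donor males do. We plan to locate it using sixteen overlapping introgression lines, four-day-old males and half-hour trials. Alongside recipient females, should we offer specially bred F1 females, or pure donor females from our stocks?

**Best answer.** Starting from absolute rejection resembles a familiar trap. A response driven harder than necessary can lose much of its drive and still appear complete. In some segment screens, donor females probably present several redundant deterrents, so a segment that shifts preference only partway produces no courtship and is overlooked.

For that to mislead you, there must be a partial effect to hide. Your gene produces full acceptance by itself. Lines that contain it should court donor females readily, and lines that lack it should refuse, which is as clear a contrast as you could want.

Use the pure donor females. Divide each line's males between them and recipient females, identify the lines that accept donors, and look for the interval that those lines share and the rejecting lines lack.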